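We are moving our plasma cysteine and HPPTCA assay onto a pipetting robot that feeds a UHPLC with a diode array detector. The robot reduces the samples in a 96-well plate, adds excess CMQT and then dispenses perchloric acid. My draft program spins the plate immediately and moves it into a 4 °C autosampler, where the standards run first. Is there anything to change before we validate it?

Accepted answer: Program a five-hour pause at room temperature, with the plate sealed, directly after the acid dispense. That is when residual CMQT slowly labels HPPTCA, whatever instrument follows. Your draft would measure barely reacted standards first, making the calibration slope too shallow and inflating results from later wells. Cooling is likely to prolong the drift, and cysteine will not reveal it because its signal hardly moves. The finished derivative is stable for two days. Since that schedule has limited validation, confirm it in your plates with hourly injections and a next-day repeat.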